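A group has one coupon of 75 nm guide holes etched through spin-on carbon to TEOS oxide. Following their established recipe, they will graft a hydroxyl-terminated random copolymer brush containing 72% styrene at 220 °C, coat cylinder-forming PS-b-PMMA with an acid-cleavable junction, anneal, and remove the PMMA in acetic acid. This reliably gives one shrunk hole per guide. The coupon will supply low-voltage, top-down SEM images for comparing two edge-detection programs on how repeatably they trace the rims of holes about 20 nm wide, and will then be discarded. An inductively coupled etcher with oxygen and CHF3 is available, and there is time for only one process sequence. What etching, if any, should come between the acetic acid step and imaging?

The coupon only has to provide top-down images of hole rims, and it will then be thrown away. The junction is acid-cleavable, and the established acetic acid step already gives one hole per guide. The simplest answer is therefore to image it without etching.

If that produced a poor comparison despite good processing, the most plausible cause would be polymer left where it weakens the edge signal. A styrene-rich brush can leave a polystyrene layer beneath the PMMA cylinder, and the brush itself remains on the floor, so the holes may not reach the oxide. That would matter for pattern transfer, which would need a breakthrough etch. Here, however, the contrast comes mainly from secondary electrons escaping at the upper rim, and residue at the bottom should do little to it.

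A skin across the top would be more troublesome, because it would hide the rim altogether. Yet the recipe reliably yields visible shrunk holes, and cleavage lets the PMMA wash out instead of merely swelling and folding over the surface. Nothing given suggests that this coupon will behave differently.

An oxygen etch would also attack the polystyrene and the spin-on carbon, widening and possibly roughening features only 20 nm across. A CHF3 transfer could provide a more beam-stable oxide edge, but it depends on a successful breakthrough and risks missing holes on the only sample. Neither gain is needed for comparing software.

Charging over the oxide should be manageable at low voltage. Beam-induced shrinkage and carbon deposition are more credible, since they can move a polymer edge between frames and look like poor repeatability. Both programs would face the same changes if given the same images, and a modest dose should keep those changes small.

I would do no etching, and simply rinse, dry and image after the acetic acid. The two precautions are to focus on a neighbouring area before taking low-dose repeat frames, and to compare the first and last frames for drift in diameter. I am quite confident that the unetched rims will serve for this comparison.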